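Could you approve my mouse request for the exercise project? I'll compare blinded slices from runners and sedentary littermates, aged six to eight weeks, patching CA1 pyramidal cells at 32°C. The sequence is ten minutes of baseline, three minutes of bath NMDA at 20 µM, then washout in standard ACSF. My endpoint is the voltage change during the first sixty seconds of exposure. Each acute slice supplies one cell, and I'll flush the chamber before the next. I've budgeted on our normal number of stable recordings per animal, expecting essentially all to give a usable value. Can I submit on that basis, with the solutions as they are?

The budget depends on whether a stable cell could fail to give a number during that first minute. Three minutes of 20 µM NMDA is a familiar way to induce chemical long-term depression, and it can depolarise CA1 cells strongly. Swelling, a lost seal or incomplete recovery would matter if you needed a long recording after washout. Your value is collected early, though, so later deterioration shouldn't remove it, provided recovery isn't an inclusion criterion.

Could the response be too small in standard ACSF? Magnesium blocks much of the NMDA current at rest, but the block is incomplete and eases as the cell depolarises, so I'd expect a measurable change at this dose. Removing magnesium would encourage epileptiform activity and change your question. Some cells may fire, but you can still extract the underlying voltage by treating spikes identically in both groups. Adding tetrodotoxin isn't necessary for comparing the overall response of runners and controls.

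Carryover and lasting plasticity are dealt with by using a fresh slice for each cell and flushing the chamber. Six to eight weeks and 32°C are ordinary conditions for these recordings, and blinding with littermate controls covers the obvious biases. Perfusion lag could eat into a sixty-second window, so count exposure from when the drug reaches the chamber, at a constant flow rate. That is a matter of timing and shouldn't cost you animals.

I see nothing here that should push your yield appreciably below your normal number of stable recordings, and I'm fairly confident of that. Yes, submit on that basis, with the solutions as they are.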